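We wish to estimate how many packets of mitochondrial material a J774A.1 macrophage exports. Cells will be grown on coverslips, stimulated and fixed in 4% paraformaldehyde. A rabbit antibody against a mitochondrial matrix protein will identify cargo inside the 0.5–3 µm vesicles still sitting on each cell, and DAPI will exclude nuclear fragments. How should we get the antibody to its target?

Whatever opens these objects will also act on their slender connection to the specimen. Processing tends to remove weakly held components while sparing their support, so the damage is easily missed. Polyvinyl alcohol nanofibers show the same pattern: a water wash intended to remove acid also leaches out blended adhesion peptides, although the fibers look unchanged.

Here the support is the macrophage. Routine detergent treatment would leave it in place but strip its vesicles, and we would underestimate mitochondrial export.

The tolerable dose is known from experience, and is remarkably small. Fixed vesicles can detach at 0.01% SDS plus 0.004% Triton X-100, so use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash once, gently, and omit detergent thereafter. This dose may not open the two mitochondrial membranes around the matrix, so confirm signal above no-detergent and isotype controls, and if it is weak, stain an exposed outer-membrane protein such as TOM20 instead. Since about half the vesicles may still be lost, present the packets counted per cell as a minimum.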